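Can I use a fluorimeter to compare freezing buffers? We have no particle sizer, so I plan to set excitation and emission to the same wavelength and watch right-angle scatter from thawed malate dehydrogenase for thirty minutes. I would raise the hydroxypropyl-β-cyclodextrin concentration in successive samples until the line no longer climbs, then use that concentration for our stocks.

Your fluorimeter can follow aggregate growth, but that stopping rule could cost you most of your stock. If the protein aggregates before the cuvette goes in and the particles then stop growing, you also get a horizontal line.

This happens with glutamate dehydrogenase frozen in phosphate. Your cyclodextrin flattens its trace at 1 mM while nearly everything precipitates, and protection takes 75 mM. Other proteins do benefit below 1 mM, so you need to measure where yours falls.

Freeze tubes with, say, 0, 0.3, 1, 10, 50, 75 and 100 mM, plus whichever dose levels your line. Add a sorbitol series that includes 50 mM, a sensible starting point for such an enzyme. Keep an unfrozen twin of each tube. Thaw, centrifuge and read the supernatants at 280 nm in a spectrophotometer. The share precipitated is one minus the ratio of thawed to unfrozen absorbance.

Go with the smallest dose that prevents precipitation, and check activity and size too, since small aggregates can survive a benchtop spin.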